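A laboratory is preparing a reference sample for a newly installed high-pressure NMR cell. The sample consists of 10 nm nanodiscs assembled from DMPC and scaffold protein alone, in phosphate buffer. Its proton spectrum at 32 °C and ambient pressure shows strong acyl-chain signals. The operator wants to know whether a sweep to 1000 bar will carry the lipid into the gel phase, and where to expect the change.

The usual starting point is the lipid's own phase diagram, and here it is appropriate. A correction becomes necessary when a protein is embedded among the lipids, where even a small barrel can delay gelation by roughly 600–650 bar. These discs contain only lipid and the scaffold around its rim, so no such term is needed. The expected midpoint is 60 bar/°C × (32 − 25) °C, or about 420 bar, comfortably within reach. Sweep in 100 bar steps, equilibrate for 15 minutes at each, and read the transition from the inflection in acyl-chain intensity.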